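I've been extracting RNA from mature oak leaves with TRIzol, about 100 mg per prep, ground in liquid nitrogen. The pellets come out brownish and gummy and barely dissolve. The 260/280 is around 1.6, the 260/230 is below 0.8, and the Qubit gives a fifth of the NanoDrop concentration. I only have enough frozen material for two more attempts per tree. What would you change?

I would switch to CTAB extraction with lithium chloride precipitation. The brown colour indicates oxidised phenolics and the gumminess polysaccharides, both of which TRIzol handles poorly. Contaminants inflate the NanoDrop reading, so trust the Qubit.

Use 2% CTAB, 2% PVP-40, 2 M NaCl, 100 mM Tris at pH 8 and 25 mM EDTA, adding 2% beta-mercaptoethanol just before use in a hood. Tip 50 mg of still-frozen powder into 1 mL at 65 °C, vortex immediately and incubate for ten minutes. Extract twice with 24:1 chloroform:isoamyl alcohol, avoiding the interface.

Add a quarter volume of 10 M LiCl and leave overnight at 4 °C, which precipitates RNA while leaving most polysaccharide dissolved. Spin cold at 12,000 g or more for 25 minutes, wash with 70% ethanol, dissolve and treat with DNase. Look for a pale pellet, both ratios near 2 and closer agreement between instruments, then check integrity. A column cleanup usually fixes a lingering low 260/230.

If you prefer a kit, or CTAB disappoints, Sigma's Spectrum Plant Total RNA kit is designed for difficult tissue. Either way, practise on spare mature oak leaves before touching your samples, and keep the old pellets frozen as a last resort for cleanup.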